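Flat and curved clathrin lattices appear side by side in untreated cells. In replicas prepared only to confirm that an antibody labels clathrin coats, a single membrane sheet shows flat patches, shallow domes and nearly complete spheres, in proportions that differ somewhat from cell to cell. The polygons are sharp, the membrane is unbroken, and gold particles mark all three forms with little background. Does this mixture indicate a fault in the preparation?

No, that mixture is normal. Flat lattices, domes and nearly complete spheres routinely coexist on the same membrane in untreated cells. Fixation catches coats at different stages of assembly and bending, and some flat patches persist as longer-lived plaques. Their proportions vary with spreading, adhesion and endocytic activity, so differences between cells are expected.

Sharp polygons and an unbroken membrane indicate good preservation, and gold on all three forms with little background is the result you wanted. The antibody labels clathrin coats, so save a few representative fields, record the dilution and fixation conditions, and go ahead with the same protocol.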